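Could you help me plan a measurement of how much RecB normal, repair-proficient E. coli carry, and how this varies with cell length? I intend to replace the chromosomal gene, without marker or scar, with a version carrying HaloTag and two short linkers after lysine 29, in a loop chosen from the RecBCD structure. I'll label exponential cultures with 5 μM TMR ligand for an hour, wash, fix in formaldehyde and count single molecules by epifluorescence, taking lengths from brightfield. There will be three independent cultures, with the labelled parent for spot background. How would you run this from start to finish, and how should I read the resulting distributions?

The insertion site needs changing first. RecB lysine 29 is the Walker A lysine, and its loop binds ATP. Inserting HaloTag there will almost certainly disable the RecB motor. You might still count clear spots, but in repair-deficient cells with altered viability and lengths, and the parent background control would not correct that.

Move the tag to an exposed loop away from the motor motifs and subunit contacts, and confirm parental growth, lengths and UV survival. Then check that labelling saturates, image as planned, subtract length-matched background and plot counts against length for each culture. Proportional scaling suggests constant concentration. Only a functional fusion will give distributions representing normal cells.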